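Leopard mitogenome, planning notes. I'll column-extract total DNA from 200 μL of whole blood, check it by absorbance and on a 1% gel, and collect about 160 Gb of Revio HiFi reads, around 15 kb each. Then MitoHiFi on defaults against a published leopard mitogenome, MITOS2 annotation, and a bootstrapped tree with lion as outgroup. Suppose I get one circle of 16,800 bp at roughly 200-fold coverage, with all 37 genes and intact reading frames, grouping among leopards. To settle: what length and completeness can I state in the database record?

I can record this as a complete, circular mitochondrial genome of 16,800 bp, with 13 protein-coding genes, 22 tRNAs, two rRNAs and the control region.

The main alternative to consider is a nuclear copy of mitochondrial DNA, since Panthera carries a large one and blood is relatively poor in mitochondria. With a genome of roughly 2.4 Gb, my reads give about 65-fold nuclear coverage, so 200-fold depth alone would be only modest reassurance. However, an old nuclear insertion would have to supply all 37 genes, keep every reading frame intact, close into a circle and group among modern leopards to produce this result. It should instead be partial, divergent and joined to nuclear sequence. Reads of 15 kb would usually expose those flanks, and HiFi accuracy readily separates diverged copies. Taken together, the evidence identifies the circle as mitochondrial.

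The length is also well supported. Cat control regions contain tandem repeats that short reads can collapse, but these arrays run to hundreds of bases, and my reads will cross the whole region with unique sequence on both sides. MitoHiFi uses the published genome to select reads and contigs, while the sequence itself is assembled from my data. Its default filter discards reads longer than the reference, which costs little because a single mitochondrial molecule is about that long anyway. Repeat number varies between and within animals, so 16,800 bp is this individual's consensus length, and a difference of a couple of hundred bases from another leopard would be ordinary.

The record will read "Panthera pardus mitochondrion, complete genome", 16,800 bp, circular, assembled from whole-blood PacBio Revio HiFi reads with MitoHiFi at approximately 200-fold coverage and annotated with MITOS2.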